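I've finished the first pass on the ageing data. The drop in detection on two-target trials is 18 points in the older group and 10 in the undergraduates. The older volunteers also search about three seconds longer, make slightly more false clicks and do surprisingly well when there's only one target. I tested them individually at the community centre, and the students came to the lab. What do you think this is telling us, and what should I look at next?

My best guess is that some of the extra drop reflects strategy. Your older volunteers search longer and click a little more readily, which could lift their single-target score and leave further to fall. A real age difference in finding second targets is plausible, but first check the confidence interval on that eight-point gap.

Then plot absolute detection of the same targets, alone and after another find, for each group. If second-target detection is similar, the baseline explains the gap. If the older group is lower, you have a better case for an ageing effect. Test the age by trial type interaction in a logistic mixed model, with participant and display as random effects.

If it is the baseline, check whether your one-to-one briefings implied there was always a target while the students thought there might be none. Without feedback, that can keep people searching until their first find without helping the second. Rarely finishing without a click would fit, though so would ordinary caution.

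Next I'd look at the time between the first hit and the end of the trial. Quick finishes suggest stopping early, whereas long, fruitless searches suggest that the first target is tying up attention or memory. If there was a deadline, count timeouts, since slower people run out of time on two-target trials first. Check where the false clicks land, too, because near misses may be mouse trouble and warrant a wider scoring radius for everyone.

Age and venue are confounded, and no analysis will separate them. Testing 15 to 20 students at the community centre with the same equipment and briefing as the older group would reveal any large venue effect.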